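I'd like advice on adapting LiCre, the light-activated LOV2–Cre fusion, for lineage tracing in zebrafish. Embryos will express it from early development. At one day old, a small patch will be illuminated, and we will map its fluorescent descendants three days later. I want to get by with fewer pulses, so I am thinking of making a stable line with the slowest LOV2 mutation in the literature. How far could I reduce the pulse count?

Before making a line, count labelled cells in embryos that never receive your pulses. Any unprompted recombination creates a permanent clone that you could misassign to your patch. LiCre in yeast often acquires pronounced dark activity from either slow or fast mutations, possibly through a less stable dark fold. Different groups get different results, so let your embryos decide.

Test several candidates beside the parent, with and without illumination, at one temperature and through to day four. Keep dark counts as a separate result, and reject variants that leak or do not respond.

Then compare those left with the parent using 10- and 60-second periods at 10–50% illumination. Slower shutoff should help most when pulses are sparse. Take your pulse count from the labelling you obtain. Published rates come from another assay, and the switchable fast variant T418S changes LiCre's inferred deactivation far less than its listed recovery suggests.

Make the line with a variant that labels efficiently under sparse light and rarely without it. If there is none, optimize pulses for the parent.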